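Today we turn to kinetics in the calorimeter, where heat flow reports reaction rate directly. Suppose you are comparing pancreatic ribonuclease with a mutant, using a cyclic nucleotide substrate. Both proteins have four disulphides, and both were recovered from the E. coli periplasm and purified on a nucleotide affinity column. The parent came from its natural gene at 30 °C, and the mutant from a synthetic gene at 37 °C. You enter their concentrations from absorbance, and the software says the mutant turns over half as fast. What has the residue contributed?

We don't know, because three things changed together: the residue, the codons and the expression temperature. For a protein that folds with difficulty, those last two can shift apparent turnover severalfold on their own.

Look at what the instrument does. It divides heat flow by reaction enthalpy and cell volume to get a rate, and then divides by whatever enzyme concentration you typed. Absorbance includes damaged molecules. You might hope the column removed them, but holding a ligand is an easier test than catalysis.

So the repair begins at the cloning bench. Take one gene and change only the codon of interest. Try the parent at both temperatures, keep the one giving more activity per milligram, and produce both proteins there with the same strain, induction and purification. Do that several times independently. If you can titrate active sites, divide Vmax by that concentration. Then ask whether the difference stands clear of the variation among batches.

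The direct evidence here is narrow and comes from a protease. Your two parent batches will give a first indication of how sensitive ribonuclease is.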